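A chemist hunting the metabolite behind a drug's effect naturally assumes that it will build up in treated cells. Yet the active molecule can decline there, possibly because it is exported into medium that dilutes it beyond notice. A shortlist of the biggest increases then omits it.

Yeast biologists meet something similar at repaired DNA breaks. New histones, the proteins that package DNA, arrive bearing a chemical tag, but the tag's level can stay flat, probably because enzymes promptly erase it. In both fields, the amount present reflects losses as much as supply.

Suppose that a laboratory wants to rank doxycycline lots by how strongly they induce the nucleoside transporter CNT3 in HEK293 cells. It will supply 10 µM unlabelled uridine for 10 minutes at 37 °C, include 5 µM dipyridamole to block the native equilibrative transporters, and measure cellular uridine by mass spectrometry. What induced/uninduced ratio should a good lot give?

This plan also reads supply from an amount while altering losses, only in reverse, since slower removal makes supply look larger. Uridine corresponds to the metabolite or tag, and the native transporters to export or erasure. Blocking them may trap uridine, including the cells' own, in uninduced controls, although that explanation is untested. A good lot gives only about ninefold and could look weak.

For uridine, fuller blockade narrows the ratio: dipyridamole doubles the induced signal but nearly quadruples the control. Use 50 nM nitrobenzylthioinosine (NBMPR), which blocks just the transporter ENT1, and expect roughly twentyfold. Confirm this against dipyridamole and no inhibitor, each with substrate-free blanks. Choose afresh from measured ratios for each substrate, because gemcitabine suffers no such penalty.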